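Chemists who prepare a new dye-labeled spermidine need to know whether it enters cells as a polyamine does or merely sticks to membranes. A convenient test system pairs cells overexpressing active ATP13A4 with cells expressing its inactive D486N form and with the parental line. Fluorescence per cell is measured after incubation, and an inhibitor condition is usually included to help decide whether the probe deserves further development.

The choice of inhibitor can decide whether a good probe is discarded. Benzyl viologen blocks native polyamine entry in certain lines, but even a genuine substrate may accumulate unhindered in its presence when overexpressed ATP13A4 drives uptake. A chemist could easily mistake this for nonspecific staining.

A better challenge is competition with the spermidine analog methylglyoxal bis(guanylhydrazone), known as MGBG. Using heat-inactivated serum and no aminoguanidine, expose each line to 10 µM MGBG or vehicle for 30 minutes. Add 1 µM probe for two hours, wash, and measure fluorescence and viability. After background correction, divide the gap between active and mutant cells under MGBG by the same gap under vehicle. One minus this ratio is the fraction blocked. A transported probe should show a clear gap that MGBG narrows, though perhaps incompletely.

MGBG has other targets, so the mutant remains the decisive control. This drug behavior is documented in only one overexpression background and may differ with a new dye. Check it by running both inhibitors with established BODIPY-spermidine in parallel.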